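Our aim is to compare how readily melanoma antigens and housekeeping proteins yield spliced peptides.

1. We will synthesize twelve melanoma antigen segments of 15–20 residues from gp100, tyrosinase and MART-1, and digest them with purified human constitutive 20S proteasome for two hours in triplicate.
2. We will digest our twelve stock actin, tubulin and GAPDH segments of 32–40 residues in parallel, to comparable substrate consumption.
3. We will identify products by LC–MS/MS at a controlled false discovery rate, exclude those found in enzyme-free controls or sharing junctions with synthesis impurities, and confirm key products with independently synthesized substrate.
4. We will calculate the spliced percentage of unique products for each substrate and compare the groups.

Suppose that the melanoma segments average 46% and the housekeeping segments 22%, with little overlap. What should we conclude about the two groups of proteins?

Every melanoma segment here is about half the length of every housekeeping segment, so I need to know whether length alone could turn 46% into 22%.

My first thought is that it should work the other way. Possible fragment pairings multiply much faster with length than ordinary fragments do, which would favor the housekeeping segments and make the result look conservative. But the outline counts detected products, and most possible splices will never be abundant enough to see. Ordinary fragments are generally much more plentiful, so their detected number may follow length more closely.

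An 18-residue substrate contains about 100 ordinary fragments of five or more residues, whereas a 36-residue substrate contains about 500. The reported percentages correspond to roughly 85 and 28 spliced products per 100 ordinary ones, only a threefold difference. If each digest revealed 30 spliced peptides, finding 35 ordinary products from the short substrate and 105 from the long one would reproduce the whole gap. I can't say that this is what would happen, but it is well within reach, especially if crowded digests leave more faint ions unsequenced. I therefore can't assume even the direction of the bias.

The other explanations worry me less. Synthesis errors can mimic splicing, but the enzyme-free controls, junction exclusions and fresh substrates address that. Comparable consumption makes grossly unequal digestion unlikely, and false identifications at a few percent could not supply 24 percentage points. The small overlap argues against chance, though a consistent length effect would separate the groups just as cleanly. Nor can I adjust for length convincingly, since neither group has anything between 21 and 31 residues, let alone in the other's range.

I would conclude only that these short melanoma segments gave a higher spliced share of detected products than these long housekeeping segments. I am confident that the design cannot establish a difference between the two groups of proteins. To test that, I would synthesize twelve housekeeping segments of 15 to 20 residues, chosen by the same rule as the melanoma segments, and digest both sets together at equal molarity.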